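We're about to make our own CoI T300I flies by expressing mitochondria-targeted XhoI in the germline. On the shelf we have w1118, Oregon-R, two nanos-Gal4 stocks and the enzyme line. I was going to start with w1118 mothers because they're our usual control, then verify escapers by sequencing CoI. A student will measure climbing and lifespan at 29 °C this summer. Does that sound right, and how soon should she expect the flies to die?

From those mothers, they will probably stay healthy. T300I kills within five days at 29 °C only with the right partner, an otherwise harmless leucine at CoIII residue 109. Most stocks, including the w1118 tested, carry proline, which rescues it. Sequencing CoI would miss this, and backcrossing to males cannot repair it.

1. Read the whole mtDNA coding region of every candidate on your shelf and compare it with the original mutant or its parent. Include both nanos-Gal4 stocks, because the original came from a germline driver.
2. Pick the closest match that is homoplasmic for leucine 109, or request the original lineage.
3. Use its females throughout. If a driver qualifies, mate its virgins to XhoI males.
4. Verify both positions and homoplasmy in escapers. Backcross them and a donor control to the same male stock.
5. Have your student try a few vials first. If adults survive beyond day five, look at CoIII. Keep any proline line as a suppressed comparison and repeat the selection with leucine mothers.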